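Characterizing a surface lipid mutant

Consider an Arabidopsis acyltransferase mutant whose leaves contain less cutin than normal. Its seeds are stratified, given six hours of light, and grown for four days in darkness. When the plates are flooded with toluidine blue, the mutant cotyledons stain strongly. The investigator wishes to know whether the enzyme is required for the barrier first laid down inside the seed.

A quick reading would assign this defect to embryogenesis, although it may have appeared only after germination. Cutin-poor plants can have permeable seedlings and normally staining embryos. How often seedlings mislead is unknown, so each mutant needs a direct embryo test. Cutin assays and electron microscopy cannot replace it, because leaky surfaces can appear normal in both.

Timing governs the outcome. Wild-type embryos remain permeable until about mid torpedo and tighten gradually thereafter, so a slow mutant sampled early can seem defective. Stain successive wild-type ages to identify when embryos are full-sized, undried and largely resistant to dye. Harvest dated siliques in parallel and confirm that the mutant has reached this stage.

Free the embryos under a dissecting microscope and load uninjured ones into baskets. Immerse them in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20 for one minute, and wash five times in excess tap water. Photograph many, including undyed controls, and score the proportion and area stained. Excess uptake in both embryos and seedlings supports an embryonic defect, whereas uptake confined to seedlings suggests later failure.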